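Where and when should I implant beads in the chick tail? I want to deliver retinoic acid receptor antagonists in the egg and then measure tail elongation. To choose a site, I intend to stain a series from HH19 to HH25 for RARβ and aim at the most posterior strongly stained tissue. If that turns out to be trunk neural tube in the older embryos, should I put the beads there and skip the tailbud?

Aiming at strong RARβ staining is the conventional approach, but it would steer you away from responsive tissue. At HH24/25, the chick tailbud shows little RARβ stain although retinoic acid (RA) is acting there. Strong trunk colour doesn't make the gene a sensitive reporter in the tail.

Run your series with the RA target Crabp2 instead. At HH19-22 it marks tailbud mesoderm progenitors, while the chordoneural hinge is unstained. That gives you a site and a starting window, since blockade begun at those stages reduces the staining. Implant antagonist beads beside the progenitors, give matched embryos vehicle beads, and stain some of each in parallel for Crabp2 to see whether your treatment took effect.

Is this guaranteed to work? You can count on RA activity in those progenitors and on Crabp2 as a qualitative guide to it. Expect blockade to weaken the stain in most embryos, without necessarily erasing it. Whether elongation changes is something your measurements must answer. I would implant at HH19-22, next to the Crabp2-positive mesoderm.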